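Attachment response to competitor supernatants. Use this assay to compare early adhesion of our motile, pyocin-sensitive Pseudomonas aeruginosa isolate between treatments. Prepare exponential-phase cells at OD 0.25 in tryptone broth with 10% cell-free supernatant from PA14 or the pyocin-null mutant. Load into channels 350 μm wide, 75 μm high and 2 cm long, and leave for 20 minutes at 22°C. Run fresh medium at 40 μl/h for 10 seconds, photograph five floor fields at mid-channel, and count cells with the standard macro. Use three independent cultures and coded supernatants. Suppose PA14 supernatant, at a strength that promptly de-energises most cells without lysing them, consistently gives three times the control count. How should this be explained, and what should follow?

A cell in control supernatant spends the 20-minute wait swimming at tens of micrometres per second, meeting surfaces and often leaving again. A pyocin-hit cell loses its proton motive force, so its flagellum stops and it becomes a passive particle slightly denser than the broth. Sinking at roughly 0.05–0.1 μm/s, it can fall 60–120 μm during the wait. In a channel 75 μm high, much of the poisoned population will therefore collect near the floor. If only a tenth to a quarter of control cells are there, settling alone could produce a threefold difference.

That would matter little if the rinse removed unattached cells. However, the channel holds about 0.53 μl, and ten seconds at 40 μl/h delivers only 0.11 μl, about a fifth of its volume. Fluid advances roughly 4 mm on average, and even the fastest fresh medium does not reach mid-channel. A cell lying within a micrometre or so of the floor experiences a shear rate of about 35 per second and moves only a few hundred micrometres. Any cell leaving the field is replaced by another settled cell from upstream. The macro then counts it whether or not it is attached or alive.

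The likeliest explanation is therefore that pyocins immobilise cells, which sediment and survive an inadequate rinse. The count does not demonstrate increased adhesion, and an active attachment response is particularly implausible in de-energised cells. The null supernatant supports pyocin dependence but cannot separate these mechanisms.

The assay should be repeated with several channel volumes of rinse, for example four to five minutes at the same rate plus any tubing delay, counting only cells that stay fixed during continued flow. Cells immobilised independently, such as with a protonophore, and a membrane-potential or viability stain should be included. Imaging the ceiling is especially informative, since settling enriches only the floor, whereas increased adhesion by swimming cells should appear on both surfaces.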